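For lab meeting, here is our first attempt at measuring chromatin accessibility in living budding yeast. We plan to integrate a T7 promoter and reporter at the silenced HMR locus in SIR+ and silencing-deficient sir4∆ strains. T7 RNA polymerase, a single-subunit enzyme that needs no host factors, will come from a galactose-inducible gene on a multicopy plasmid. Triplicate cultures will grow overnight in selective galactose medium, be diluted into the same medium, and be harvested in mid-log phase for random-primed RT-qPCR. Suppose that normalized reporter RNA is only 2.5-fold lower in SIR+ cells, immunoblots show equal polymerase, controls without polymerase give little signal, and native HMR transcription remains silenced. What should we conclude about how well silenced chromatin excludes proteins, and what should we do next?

The tempting reading is that silenced chromatin barely obstructs a foreign protein, so let's see what else could give 2.5-fold. Unequal polymerase is ruled out by the blots, and host transcription of the reporter by the controls without polymerase. Wholesale loss of silencing doesn't fit either, since native HMR stays off, although a local opening around the T7 promoter could escape that check.

What bothers me more is the exposure. Accessibility probes earned their reputation in brief, limited digestions, where the amount of product reflects how fast the enzyme gets in. Given enough enzyme and time, protected and open sites converge. Here we have a strong promoter on a multicopy plasmid supplying polymerase overnight, through several rounds of replication and chromatin reassembly. Does that matter when the product is an RNA that turns over? If each transcript needed an independent entry and output stayed proportional to entry, it wouldn't, and the steady state would be a fair measure.

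But we have established neither condition. The open template may already be firing as fast as it can, which would compress the ratio. Also, this probe alters what it measures. One polymerase that gets in, perhaps behind a replication fork, could disturb nucleosomes and admit the next. A strong barrier to first entry might then leave little trace by morning. Equal polymerase in both strains cannot exclude either risk.

So I would conclude only that T7 polymerase can transcribe this locus under prolonged, heavy expression. The 2.5-fold difference does not measure how well undisturbed silent chromatin excludes it.

Next, let's grow the same strains in selective raffinose, add galactose, and sample from before induction through the first few hours, closely enough to catch the initial rise. We should blot for polymerase along that course and compare RNA at matched polymerase levels, since the strains may induce differently. I think it more likely than not that the early gap will be considerably larger and then narrow. If it stays near 2.5-fold from the first reliable signal, I would accept that the barrier to this enzyme is modest.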